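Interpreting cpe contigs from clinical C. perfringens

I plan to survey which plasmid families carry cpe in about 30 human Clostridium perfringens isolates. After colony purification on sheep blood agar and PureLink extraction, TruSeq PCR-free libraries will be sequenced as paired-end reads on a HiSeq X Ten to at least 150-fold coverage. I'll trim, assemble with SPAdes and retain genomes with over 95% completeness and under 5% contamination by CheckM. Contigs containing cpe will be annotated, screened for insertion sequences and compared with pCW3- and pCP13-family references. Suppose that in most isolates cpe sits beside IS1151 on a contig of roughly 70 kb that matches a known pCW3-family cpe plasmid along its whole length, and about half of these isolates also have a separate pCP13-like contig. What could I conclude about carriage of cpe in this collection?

A cpe plasmid in this workflow first has to persist through colony purification and growth without selection. Its host divides rapidly, but pCW3-family plasmids carry partitioning systems and are generally stable over a few passages. Occasional loss would hide a plasmid, and could not place cpe on a false backbone. At lysis its sequence is fixed, and shearing then leaves fragments of a few hundred bases, mixed with those of the chromosome and any other plasmids.

That is where its identity could be confused. A fragment lying within an insertion sequence cannot reveal which copy it came from, so an assembler could join cpe to another replicon. However, SPAdes usually ends contigs at unresolved repeats, and a false join should show as a switch in backbone or a break in alignment. Here the contig matches a known cpe plasmid for roughly 70 kb in many separate isolates. Explaining that by chimerism would require repeated errors that happen to recreate a real plasmid. The pCP13-like elements have a distinct backbone and assemble separately, so they offer little opportunity for such mixing.

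The supported conclusion is that, in most of these isolates, cpe is plasmid-borne at an IS1151-associated locus on a pCW3-family plasmid, consistent with the pCPF5603 type. About half of those isolates also carry a pCP13-like element, probably a co-resident plasmid, with no indication that it bears cpe. Long reads would confirm circular structure but are not needed for the family assignment. The remaining isolates need individual assessment, and the sequences alone do not demonstrate transfer or toxin production.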